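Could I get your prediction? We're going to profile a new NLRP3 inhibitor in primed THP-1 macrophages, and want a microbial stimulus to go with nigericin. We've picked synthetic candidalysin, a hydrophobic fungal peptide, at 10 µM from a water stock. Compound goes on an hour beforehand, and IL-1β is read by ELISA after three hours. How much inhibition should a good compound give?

A reference stimulus is only informative if you know what the cells are responding to, and yours has little affinity for its solvent. Poorly dissolved substances reach phagocytes as both molecules and grains, and ingested grains can trigger NLRP3 in their own right.

So you may well see clear inhibition, though I can't give a percentage. It would probably reflect a blocked response to peptide grains, while you would report protection against candidalysin itself. With dissolved peptide, even an excellent inhibitor might do nothing.

The difficulty is that water-reconstituted candidalysin can consist mainly of microparticles. It then looks less active than it is, and its NLRP3 dependence can vanish when it is prepared in DMSO. Published findings conflict, and none of this rules out NLRP3 activation during infection, so test it in your cells before profiling anything.

Take dry peptide straight into neat DMSO at 1 mM and titrate around 1 µM and below, keeping total DMSO at a tolerated 1% throughout. View this and your water preparation at 200×. Challenge both after an hour with 2 µM MCC950, which should block your nigericin control. If it blocks candidalysin only where particles are visible, leave the peptide out of your NLRP3 panel.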